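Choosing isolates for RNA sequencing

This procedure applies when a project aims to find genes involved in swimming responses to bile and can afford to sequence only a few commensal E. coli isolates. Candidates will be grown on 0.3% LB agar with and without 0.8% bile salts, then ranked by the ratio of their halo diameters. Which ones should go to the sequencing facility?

Bile can soften swim agar and enlarge halos, so a high ratio may reflect the plate more than the isolate.

1. Compare bead sinking over a fixed time in both sterile media at assay temperature, because this tests firmness without cells.
2. Where bile weakens the gel, try supplementing its agar until bead depths agree. Equalising halos would erase your signal.
3. Rank isolates on equally firm plates, since the sequencing budget rides on this list.
4. Submit the leading isolates whose growth rates and swimming in broth support a motility response.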